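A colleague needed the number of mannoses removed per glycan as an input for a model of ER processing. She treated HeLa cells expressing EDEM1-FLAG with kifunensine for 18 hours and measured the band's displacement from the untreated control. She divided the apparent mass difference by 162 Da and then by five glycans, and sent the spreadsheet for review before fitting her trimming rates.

These rates could come out too high, because the spreadsheet counts every added dalton as mannose. Following prolonged kifunensine exposure, EDEM1 can run above its control even with the N-glycans gone. Its slowly cleaved signal sequence is a plausible, unconfirmed source of the extra mass. Retaining it would add about 2–4 kDa, which this calculation would turn into roughly two to five mannoses per glycan. The answer would look reasonable even if it were wrong.

Before fitting, she should run denatured control and treated lysates on a single gel, each undigested and completely digested with PNGase F. The digested pair belongs in neighboring lanes. With gaps expressed in daltons, the estimate becomes:

Extra mannoses per glycan ≈ (undigested gap − digested gap) / (162 × number of occupied sites).

Gel masses are approximate, so the model should receive a range. Support for the residual shift is limited to overexpressed protein under long, high-dose treatment, and her correction may prove to be zero. The digest will tell her.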